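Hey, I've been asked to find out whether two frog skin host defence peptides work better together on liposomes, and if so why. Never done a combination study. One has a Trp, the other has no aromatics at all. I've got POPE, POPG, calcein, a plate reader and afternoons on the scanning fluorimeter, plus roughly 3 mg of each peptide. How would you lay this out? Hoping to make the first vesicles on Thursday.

I'd measure calcein release for each peptide alone, then mixtures, and investigate mechanism only if they beat additivity.

Before Thursday, dry 3:1 POPE/POPG films and prepare 70 mM calcein, adding NaOH to dissolve it and reach pH 7.4. Hydrate, freeze-thaw five times and extrude through 100 nm pores at about 37°C. Remove free dye on Sephadex G-50 in osmotically matched HEPES/NaCl.

Make 1 mM peptide stocks in low-binding tubes. Quantify the Trp peptide at 280 nm and the other at 205 nm or by amino acid analysis.

Use 50 µM lipid in 100 µL in black non-binding plates, with twofold peptide dilutions from 32 µM. Read for 30 minutes at 490/520 nm, with buffer and 0.1% Triton controls. Then titrate 1:3, 1:1 and 3:1 mixtures, repeating on three vesicle batches.

At 50% release, divide each peptide's concentration in the mixture by the concentration needed alone, and add the fractions. About 1 means additive, and 0.5 or less is convincing synergy. Simply adding release percentages makes steep curves look synergistic.

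For mechanism, titrate dye-free vesicles into 2 µM Trp peptide with and without its partner, exciting at 280 nm and subtracting vesicle blanks. A blue shift at lower lipid suggests the partner helps it bind. Unchanged binding points towards cooperation within the membrane, though improved binding of the partner remains possible.

Quantify binding from equilibrated spectra, since leakage also reflects later steps and may overstate affinity. Fit two log-normal bands, fixing the free band's position and width from peptide in buffer. Its amplitude relative to that reference gives free peptide, and the rest is bound. Repeat at your leakage concentrations, because the partition coefficient can vary with both peptide and lipid.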